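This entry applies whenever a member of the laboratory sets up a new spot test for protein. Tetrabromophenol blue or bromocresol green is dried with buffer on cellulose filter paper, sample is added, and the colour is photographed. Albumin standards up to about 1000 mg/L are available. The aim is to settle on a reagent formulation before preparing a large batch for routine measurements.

Dyes dried on paper can respond two to three times more steeply about one pH unit above conventional recipes.

1. Start tetrabromophenol blue at pH 4 (100–250 mM citrate), or bromocresol green at pH 5 (10 mM), because solution recipes can be too acidic.
2. Calibrate in triplicate there and one unit either side, since supporting evidence is limited.
3. Compare red-channel slope, linearity and detection limit at 15 minutes, because blank colour alone misleads.
4. Tune buffer strength with spiked samples, since excess flattens or bends the response, while too little lets samples shift the pH.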